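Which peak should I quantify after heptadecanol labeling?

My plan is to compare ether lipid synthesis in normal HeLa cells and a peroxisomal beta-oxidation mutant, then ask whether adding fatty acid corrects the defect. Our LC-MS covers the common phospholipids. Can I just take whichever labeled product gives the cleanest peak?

Take two, PE(O-39:7) and PC(O-37:4), because they can disagree. Given palmitate, wild-type HeLa cells lose much labeled ether PC but little labeled ether PE. HSD17B4 knockouts regain almost all their PE labeling with no change in PC, although not every beta-oxidation mutant responds that way.

Scale each peak to its class's internal standard and to protein, and subtract its level in vehicle controls lacking heptadecanol. Never conclude from PC alone that the pathway is inhibited or the rescue failed. Show the two results unsummed, and describe a PE-only recovery as rescue of ether PE.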